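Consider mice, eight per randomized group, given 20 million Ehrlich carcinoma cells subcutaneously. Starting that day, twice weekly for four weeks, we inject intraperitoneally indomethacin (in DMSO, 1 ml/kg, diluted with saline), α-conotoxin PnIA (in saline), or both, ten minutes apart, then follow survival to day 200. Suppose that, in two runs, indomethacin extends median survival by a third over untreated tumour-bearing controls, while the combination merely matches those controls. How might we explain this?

We start with indomethacin, which inhibits cyclooxygenases and lowers prostaglandin E2. Because this prostaglandin supports tumour inflammation, angiogenesis and immune suppression, reducing it while the tumour establishes could plausibly prolong survival.

We might wonder about the DMSO, since untreated controls receive none. The dose is roughly 25 μl per mouse, diluted and given only twice weekly, which makes it an unlikely source of so large a survival gain. More decisively, the indomethacin and combination groups both receive it, so solvent alone cannot explain why they differ. Eight mice give an imprecise median, but seeing the same pattern twice makes chance less likely.

We then consider what PnIA adds. It blocks neuronal-type nicotinic receptors, including α3β2 and α7. On macrophages, α7 signalling restrains the release of TNF and other cytokines. Blocking it could restore tumour-promoting inflammation by a route that cyclooxygenase inhibition leaves open.

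The PnIA-only group helps us interpret this. If those mice die earlier than controls, two opposing effects may simply be cancelling. If they match or outlive controls, we have evidence of an interaction between the treatments. Tumour sizes and the timing of deaths would then indicate its nature: control-like growth would suggest lost antitumour activity, whereas deaths during dosing with small tumours would suggest combined toxicity.

Our working explanation is that PnIA counteracts indomethacin's survival benefit, plausibly by releasing a cholinergic brake on inflammation, although survival alone does not establish that mechanism.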